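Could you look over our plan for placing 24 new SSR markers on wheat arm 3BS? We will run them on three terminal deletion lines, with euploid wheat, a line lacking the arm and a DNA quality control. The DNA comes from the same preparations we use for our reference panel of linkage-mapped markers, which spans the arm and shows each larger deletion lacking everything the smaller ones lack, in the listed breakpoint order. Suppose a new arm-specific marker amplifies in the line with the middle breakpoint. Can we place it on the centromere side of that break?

Yes, place it proximal to that breakpoint.

That reading fails when a line holds sequence that its cytological description says is gone. The wheat line 1AL6 does this. Although it is listed as breaking at 0.56, it keeps some markers that are missing from 1AL3, which breaks at 0.61. The warning sign is a set of losses that doesn't nest in breakpoint order.

Your reference panel already answers that concern. It covers the whole arm, it uses these very DNA preparations, and its losses nest as listed. You can score in the ordinary way.

1. Keep markers that amplify in the euploid and fail in the line lacking 3BS.
2. Accept a blank lane only when that DNA gives the quality control product.
3. Order the lines from the shortest remaining arm to the longest.
4. Put each marker between the breakpoints of the last line lacking it and the first line carrying it. Markers present in all three go in the innermost bin, and those absent from all three go in the outermost.

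Go ahead with all 24 markers.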